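Adding a sugar's transporter along with its catabolic genes looks like cheap insurance, but the transporter itself can spoil growth on that sugar. In Pseudomonas taiwanensis carrying a xylose isomerase pathway with the XylE transporter, adding E. coli araCBAD plus the arabinose transporter gene araE gives long lags on arabinose that vary between clones. The cause is araE, even in single copy under its native promoter. Without it, growth starts promptly, because existing uptake is enough. Including it delays growth and selects for mutants that have broken the gene. Growth on glucose does not reveal the defect, so watch for late, uneven growth on the new sugar.

The likely explanation is that arabinose induces too much AraE. Alternatively, AraE could import sugar faster than the cell can process it.

In this background, integrate only araC and araBAD with their native regulation, and leave out araE and its promoter. This cassette also works in 4-coumarate producers, although they grow more slowly on arabinose than on xylose and leave a little unused.

Results differ between labs, so check this in your own host. Grow at least two clones each with and without araE side by side at your working arabinose concentration, recording lag separately from growth rate for up to a week.

If you already have cultures that took off late, a workable approach is to isolate and retest colonies, sequence fast growers from independent cultures, and rebuild the change in the unevolved parent. A single batch on arabinose is enough to select araE mutants, so what finally grows need not be what you built.

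With other sugars and hosts, long, uneven lags are a reason to suspect a harmful component, but that is an extrapolation, and too little enzyme activity also makes pathways fail. Compare a version without the added transporter before you add more transport or raise expression. If uptake then proves limiting, weak, graded transporter expression is an unproven but reasonable first thing to try.

Leave araE out unless your own comparison shows that it helps.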